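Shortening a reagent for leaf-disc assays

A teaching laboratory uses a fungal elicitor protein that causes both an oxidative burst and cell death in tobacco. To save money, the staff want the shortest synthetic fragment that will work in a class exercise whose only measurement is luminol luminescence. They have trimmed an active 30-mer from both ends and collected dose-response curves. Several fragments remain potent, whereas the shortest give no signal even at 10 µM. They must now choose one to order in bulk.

The existing curves are the right basis for this choice. Free peptides can mislead when the endpoint is cell death, because a segment that leaves tissue alive may kill as a carrier fusion. This class measures only the oxidative burst, for which synthetic peptides are appropriate, so fusions are unnecessary. Estimate each fragment's half-maximal concentration and select the shortest whose potency and peak response remain close to those of the 30-mer. Use it well above that concentration, and record its length together with the readout, peptide format and dose.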